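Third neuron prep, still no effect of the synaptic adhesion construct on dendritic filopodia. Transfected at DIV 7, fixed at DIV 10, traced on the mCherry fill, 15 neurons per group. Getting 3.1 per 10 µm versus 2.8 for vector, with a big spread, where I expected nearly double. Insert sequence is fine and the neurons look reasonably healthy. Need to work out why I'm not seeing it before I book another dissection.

My first suspect is that the neurons I'm tracing don't have enough protein on the dendritic surface. Neither the sequence nor the mCherry fill establishes that. I'll check in this order:

1. Is it expressed and delivered? I'll stain spare coverslips for the construct. If many red cells are negative, I'll use a 3:1 construct to fill ratio or a bicistronic vector. If it looks trapped in the soma, I'll confirm by surface staining, then lower the DNA and check the signal peptide and tag position.
2. Am I missing filopodia? Cytosolic mCherry shows thin ones poorly, so I'll look for protrusions that carry the construct but no visible fill. Fixation can also collapse them. I'll compare live and fixed cells with the same membrane marker in both groups, using warm 4% PFA with 4% sucrose, and measure live if counts or lengths fall.
3. Is it the wrong readout or age? Adhesion proteins can stabilise filopodia into synapses without increasing their number. I'll rescore existing images for all protrusions, stain for synapsin and check the ages behind my expected doubling.
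4. Is sampling hiding it? Fifteen neurons should usually reveal a doubling, but I'll score blind on matched secondary dendrites and compare each prep separately.

I'll book the dissection once expression is confirmed, using HEK cells for the surface check if necessary, and include a known positive control. If that works and my construct reaches the surface but does nothing, I'll accept that there's no large effect under these conditions.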